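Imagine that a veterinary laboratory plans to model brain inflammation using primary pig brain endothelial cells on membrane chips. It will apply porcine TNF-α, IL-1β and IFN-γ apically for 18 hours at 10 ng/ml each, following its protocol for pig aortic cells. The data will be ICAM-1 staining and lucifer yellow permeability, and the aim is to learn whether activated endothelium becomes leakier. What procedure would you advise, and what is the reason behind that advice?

Question 1. What should the laboratory settle first, and why?

It should find a dose that activates its cells without removing them, because bare membrane passes dye and distorts staining averages. Human iPSC-derived brain endothelium, serum-free on static nanomembrane chips, shows activation and some leak at just 10 pg/ml of each cytokine. Most barriers are disrupted at 25, and cells are noticeably lost at 50 to 100, though that last observation is qualitative.

Why such small amounts cause injury is unknown. The pattern is established for one human line, so it gives grounds to test the pig cells without predicting their limit.

Question 2. How should that test be run?

Treat chips with 0, 1, 10, 25, 50 and 100 pg/ml each, plus the intended 10 ng/ml, for 18 hours in the laboratory's own medium. Dose apically throughout. View every living layer by phase contrast for gaps, and report those too damaged to assay so that injury is not understated.

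Incubate with lucifer yellow for one hour, even where coverage looks perfect. Apply 1/Pe = 1/Ps − 1/Pm, in which Pe is endothelial permeability, Ps is system permeability and Pm is that of coated chips lacking cells. Dual-scale membranes with 3-μm pores let fluid through too easily for this blank, so report Ps for those.

Compare the values with unstimulated chips, using Pe up to 0.6 × 10⁻³ cm/min as tight only if the pig controls satisfy it. Finally, express ICAM-1 relative to controls from the same experiment.

Question 3. Which dose belongs in the main experiment?

The human starting points are 10 pg/ml each for activation and 25 for breakdown, but the pig pilot decides. Step down if cells disappear, and step up from a tight layer only if the needed response is missing. Use a dose that clearly raises ICAM-1 with coverage preserved, and read the permeability change there.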